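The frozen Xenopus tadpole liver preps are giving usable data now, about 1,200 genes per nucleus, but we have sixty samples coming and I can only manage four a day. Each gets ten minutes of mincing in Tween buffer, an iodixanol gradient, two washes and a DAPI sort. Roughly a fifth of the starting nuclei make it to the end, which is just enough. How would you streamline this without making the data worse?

I'd try dropping the gradient, since the DAPI sort already removes most debris. Keep the mincing unchanged, filter at 40 µm, wash once (500 g, five minutes, 4°C, swinging bucket) and sort into BSA-coated tubes containing RNase inhibitor. Recovery will probably improve.

First split two or three spare homogenates between the old and new methods, comparing yield, sort time, genes per nucleus and ambient albumin and globin RNA. If background rises, restore the second wash. If pigment or lipid slows sorting, use a single iodixanol cushion.

Then aim for eight a day in two staggered batches, with buffers aliquoted ahead and RNase inhibitor added fresh. Fix the protocol before starting the sixty, and balance experimental groups across batches. At eight a day, you'd finish in eight days.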